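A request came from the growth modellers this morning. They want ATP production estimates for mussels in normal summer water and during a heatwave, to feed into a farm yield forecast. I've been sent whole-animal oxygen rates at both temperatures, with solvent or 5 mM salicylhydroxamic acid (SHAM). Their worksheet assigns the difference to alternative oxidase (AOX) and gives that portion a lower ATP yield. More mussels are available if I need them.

The forecast rests on that difference, so I'll start there. A resting animal given this much SHAM may consume two or three times its usual oxygen. Cyanide (KCN) alone can cause a rise too, and under stress either effect may disappear or become a fall. The worksheet could then assign negative AOX respiration to cool mussels, inflate their ATP supply and invent a heatwave penalty.

The evidence is inconsistent and may not extend to mussels, so I'll plot the signed SHAM effect at each temperature today. Even no change wouldn't clear the worksheet, because stimulation could offset inhibition.

For a defensible number, I need new runs.

1. I'll titrate SHAM with and without KCN, choosing the smallest dose that gives maximal suppression in cyanide.
2. At each temperature, I'll put about ten mussels into each of vehicle, SHAM, KCN and both. Solvent, pH and exposure time will be equal, with blanks for each treatment.
3. I'll model corrected rates by drug, temperature and their interaction, including mass and date.
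4. I'll take rate(KCN) − rate(KCN + SHAM) as apparent AOX capacity and keep the combined-drug rate as residual consumption.
5. I'll inspect the single-drug effects. Stimulation, or reductions summing far beyond 100%, means no pathway percentages.
6. I'll check responsiveness and oxidative damage, follow any SHAM rise with a catalase test for peroxide, and try a second AOX inhibitor to probe specificity.

Can capacity then go into the worksheet's AOX cell? It cannot, because it describes an animal whose cytochrome pathway is blocked, and it might exceed total untreated respiration. The actual split requires oxygen isotope discrimination.

I'll send the modellers the vehicle rates as measured oxygen demand, with capacity reported separately. Until we have flux data, they should run the forecast across a range of explicitly assumed AOX shares and see whether the predicted yield changes enough to matter.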